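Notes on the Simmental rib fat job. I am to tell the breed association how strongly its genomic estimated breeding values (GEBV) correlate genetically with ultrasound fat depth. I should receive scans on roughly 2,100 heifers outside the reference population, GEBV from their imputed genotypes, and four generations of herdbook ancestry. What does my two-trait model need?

I could pin the GEBV residual near zero, since summed marker effects ought to be fully heritable. But in beef cattle with imputed genotypes and recorded pedigrees, estimated GEBV heritability can fall to about 0.4, and pinning the residual would hide that. Freeing it is cheap. These heifers have both a scan and a GEBV, so I need the residual covariance as well, making two extra parameters. I will estimate both by bivariate REML, calculate GEBV heritability as additive variance over additive plus residual variance, and send it with the genetic correlation and both standard errors.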